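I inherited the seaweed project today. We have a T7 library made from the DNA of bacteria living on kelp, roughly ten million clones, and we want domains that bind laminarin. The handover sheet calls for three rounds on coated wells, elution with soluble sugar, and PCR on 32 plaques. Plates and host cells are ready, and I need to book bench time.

Before booking, I should ask whether 32 plaques could show me anything. A unique clone starts near 10⁻⁷. Sugar binding is often weak and recombinants may grow slowly, so I will assume a net gain of just 10 to 15 times per cycle. Three cycles leave that clone at one in 3,000 or less. Using 1−(1−f)^32, my chance of picking it is about 1% at best.

Getting to a tenth of the pool means odds of 1/9, so I need log[(1/9)/10⁻⁷]/log(gain) rounds, which is about five or six. I will book eight.

That gain is only a loosely supported starting figure. Alongside the library, I will run a known laminarin binder diluted in empty phage to 10⁻³, 10⁻⁵ and 10⁻⁷, track it by plaque PCR, and recalculate.

I dislike losing diversity, but stopping early only preserves clones I cannot find. Instead, I will save every lysate. Once band sizes repeat, I will sequence those inserts and test the purified domains on a glycan array.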